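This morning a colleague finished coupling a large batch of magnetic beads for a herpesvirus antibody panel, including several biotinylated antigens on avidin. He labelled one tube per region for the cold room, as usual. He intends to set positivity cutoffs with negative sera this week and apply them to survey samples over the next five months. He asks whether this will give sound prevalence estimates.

Freeze the beads today at −80°C, in light-protected, single-run aliquots in their ordinary storage buffer. Months in the cold room can push signals up or down, especially for biotinylated antigens, carrying samples across fixed cutoffs in ways no plate-wide adjustment corrects.

Hold one set at 4°C and confirm tomorrow that thawed beads give matching serum dilution curves, coupling any failing antigen fresh as needed. Use once-thawed beads for both cutoffs and survey samples. Evidence for long frozen storage is thin, so follow each antigen with freshly thawed control serum on every plate.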